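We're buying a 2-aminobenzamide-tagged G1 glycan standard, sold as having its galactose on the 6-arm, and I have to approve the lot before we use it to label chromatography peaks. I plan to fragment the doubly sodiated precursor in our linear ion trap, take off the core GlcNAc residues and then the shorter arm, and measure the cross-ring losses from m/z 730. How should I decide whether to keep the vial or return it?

Most people would compare the 60, 90 and 120 Da losses with the usual 1→6 ratio, 5:3.5:1. That could reject a good vial, since genuine 6-G1 gives about 4:6:1 when its shorter arm comes off last, as yours will.

Read m/z 670, 640 and 610, then repeat with the core removed last. Accept the labeled identity if 4:6:1 becomes about 5:3.5:1. Return the vial as 3-G1 if 640 is at least five times each other peak both ways. Otherwise, hold approval, look for equal-mass fragments and calibrate with known samples of both isomers.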